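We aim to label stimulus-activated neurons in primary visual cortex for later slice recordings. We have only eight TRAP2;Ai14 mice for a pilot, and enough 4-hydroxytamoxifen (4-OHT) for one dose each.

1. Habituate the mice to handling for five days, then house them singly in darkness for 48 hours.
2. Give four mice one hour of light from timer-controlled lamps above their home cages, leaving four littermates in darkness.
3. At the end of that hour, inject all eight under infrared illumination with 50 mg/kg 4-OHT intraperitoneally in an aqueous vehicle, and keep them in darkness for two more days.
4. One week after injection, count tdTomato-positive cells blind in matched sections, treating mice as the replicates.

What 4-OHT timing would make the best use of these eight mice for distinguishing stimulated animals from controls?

Labeling in TRAP2 requires CreER protein and 4-OHT to be present in a neuron together. Light should start Fos transcription within minutes, but the recombinase takes longer to accumulate, so I expect it to be abundant from around the end of the hour and for a few hours afterward. An aqueous dose of 4-OHT should reach the brain quickly and clear over several hours. Injecting as the lamps go off therefore ought to overlap well with the protein made in response to light, even though the stimulus has ended.

I considered whether an earlier injection would capture more. It would spend part of that brief drug exposure before much CreER existed, and would put handling just ahead of the stimulus. A delay of several hours would risk missing the protein as it declined. Parent tamoxifen would change this reasoning because it needs conversion in the liver, but 4-OHT is already active.

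I also wondered whether drug lingering in fat or shed into bedding could label cells later. Single housing prevents transfer between animals, and two further days of darkness should allow levels to fall far enough that returning to normal light adds little. Injection under infrared avoids giving the controls a visual stimulus while the drug is active. Handling may label some neurons, but habituation should reduce that and both groups receive the same treatment. Any recombination that occurred without drug should likewise be shared between littermates.

Once recombination has happened it is permanent, and a week should give enough tdTomato for counting. The preceding 48 hours in darkness should keep background low and favor a strong response, so four mice per group is reasonable for detecting the large difference I expect. Dividing them among several injection times would leave only one or two per condition, making timing effects hard to separate from variation between animals.

I am fairly confident that the proposed timing will distinguish the groups, although this pilot cannot show that it is the exact optimum. I would inject all eight immediately at the end of the hour and go ahead as outlined.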